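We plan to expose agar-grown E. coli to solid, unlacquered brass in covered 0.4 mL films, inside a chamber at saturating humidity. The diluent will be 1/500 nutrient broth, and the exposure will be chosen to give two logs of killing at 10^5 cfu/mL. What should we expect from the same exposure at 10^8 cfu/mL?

Drying would be the usual concern, but covered films in saturated air will stay wet. The harder question is what happens when you multiply the targets of an agent that has a reservoir behind it. Uptake exhausts a fixed dose, whereas a reservoir may make good the loss. Your brass could be such a reservoir, in which case a calculation of copper bound per cell would promise too many survivors, and you would dilute past the countable range.

On copper itself, the log reduction of agar-grown E. coli can hold roughly steady between 10^5 and 10^9 cfu/mL, possibly through continued ion release and contact killing. Reports are mixed, and an alloy may behave differently.

Provisionally, then, expect two logs again, with survivors rising from 400 to 400,000 per coupon. Test this with 10^5, 10^7 and 10^8 cfu/mL in one session, using three independent cultures, inert controls and a wide spread of dilutions. If the prediction holds, log reduction plotted against log density should be flat within a usefully narrow confidence interval. Harvest the extra cells from more plates, because growing them in broth would itself weaken the kill.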